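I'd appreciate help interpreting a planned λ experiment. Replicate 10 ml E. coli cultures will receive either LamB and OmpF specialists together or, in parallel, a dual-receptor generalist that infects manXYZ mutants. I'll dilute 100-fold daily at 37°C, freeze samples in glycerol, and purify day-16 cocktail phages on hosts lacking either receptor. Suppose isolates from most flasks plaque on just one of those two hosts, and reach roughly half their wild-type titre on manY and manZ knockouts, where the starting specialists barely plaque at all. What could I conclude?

I'll follow the phages from flask to plaque. The cocktail starts with two specialists that barely infect manY or manZ knockouts. Sixteen 100-fold dilutions remove anything that fails to replicate, so the day-16 phages belong to lineages that kept growing. Could those descend from the generalist in the neighbouring flasks? A stray droplet could establish it, and it would bring the ability to infect man mutants. But it would plaque on both single-receptor hosts, whereas my isolates plaque on only one. Purifying it on one host would not ordinarily remove its ability to use the other receptor. Contamination would therefore require entry into most flasks followed by loss of one receptor, or recombination with the residents. That is possible, but much less economical than evolution of the specialists already there.

Next comes purification, where I keep only a few plaques and leave rare types behind. Generalists can grow on either host, so this step does not exclude them, although I cannot claim that none exist in the flasks. Picking single plaques also prevents a mixture of phages from passing as one phage with combined abilities.

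Finally I reach the titres. Could the knockout plaques be rare mutants arising while I grow the stocks? Those would give a tiny fraction of the wild-type titre. Roughly half means the ability is characteristic of the isolate, and the starting specialists show that the knockouts really are restrictive.

I would conclude that, in most flasks, the cocktail phages evolved to largely bypass their need for ManYZ while remaining specialists for one outer membrane receptor. Dual-receptor use is therefore not required for infecting these mutants. Selection by resistant manXYZ hosts is the likely cause, which I could test using bacteria from the frozen samples. Sequencing the isolates against all three starting phages would identify candidate mutations and confirm ancestry. Plating efficiency alone does not establish the new entry route or equally good suppression of the bacteria.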